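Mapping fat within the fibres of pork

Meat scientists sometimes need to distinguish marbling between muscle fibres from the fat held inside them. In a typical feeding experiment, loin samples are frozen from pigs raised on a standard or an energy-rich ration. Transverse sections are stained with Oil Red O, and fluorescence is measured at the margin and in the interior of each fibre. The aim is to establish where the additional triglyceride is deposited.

The choice of dye can decide the answer. Oil Red O may stain membrane lipids at the margin while its background obscures droplets, giving a map weighted towards the outside of the fibre. Adding more pigs only estimates that distorted map more precisely. Any statement about location therefore needs support from BODIPY 493/503 or electron microscopy.

Cut fresh cryosections from the stored loin, placing both diets on each slide. After fixation and labelling for laminin and fibre type, incubate with BODIPY for 20 minutes away from light. Keep adjacent sections for Oil Red O. This pairing matters because the evidence for the distortion is modest and comes from human muscle, so its extent in pork must be checked.

Collect images within roughly a day, before droplet counts deteriorate. Use 488 nm excitation and state the detection range. One option is 570–650 nm, chosen for its reported triglyceride specificity although the dye peaks in the green.

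Trace the laminin outline and define marginal bands of 2 µm and 5 µm, each with its remaining interior. Hold thresholds constant within each dye and calculate:

Lipid content (%) = 100 × stained area / region area.

Record the density and size of droplets as well. Sample no fewer than 13 fibres of each type per specimen initially, and draw repeated subsets from a larger pilot to see when the mean stabilises. Estimate repeatability from the same fibres in serial sections as 100 × SD / mean, and require the dietary effect to exceed it. Finally, test the region-by-diet interaction.

A marginal enrichment seen only with Oil Red O should not be presented as biology. BODIPY is the better guide, though it may have biases of its own. Where no tissue remains, describe the staining and state that interior changes may have been overlooked. Broad rankings of whole fibres are more dependable than the regional map.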